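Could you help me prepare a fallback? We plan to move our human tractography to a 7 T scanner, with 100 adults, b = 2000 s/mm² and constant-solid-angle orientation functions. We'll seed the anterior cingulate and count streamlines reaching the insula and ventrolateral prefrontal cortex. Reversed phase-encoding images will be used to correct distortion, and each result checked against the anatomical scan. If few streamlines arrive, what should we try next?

Most people would blame high-field distortion, but you will already have corrected and checked that. I would look at what the route must pass through: a small pathway cuts across much larger ones. Where that happens, the larger bundles can dominate the orientation estimates, so that streamlines turn to follow them.

Your fibres head sideways across the cingulum, forceps minor and anterior thalamic radiation, so real connections could look absent. Human tractography often misses them for this reason. I can only suspect the same on your scanner, so see whether the intervening orientations point mainly front to back.

If they do, reweight the deep frontal white matter around the anterior tip of the cingulate sulcus. Align participants in position and orientation, sample a few hundred shared directions, and calculate the across-participant standard deviation for every voxel and direction. Divide each person's amplitudes by those values in native space, which favours weak but consistent orientations, and track again with unchanged settings.

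The gains should cluster in your two targets and follow macaque tracer anatomy. Keep your present reconstruction for this attempt, since the correction is untested with multi-tissue deconvolution, and report both versions.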